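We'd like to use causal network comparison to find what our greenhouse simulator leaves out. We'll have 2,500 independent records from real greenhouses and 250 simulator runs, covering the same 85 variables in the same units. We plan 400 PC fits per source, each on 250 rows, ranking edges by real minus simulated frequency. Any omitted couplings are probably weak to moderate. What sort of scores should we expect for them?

Expect many to be disappointingly low. The things you want to discover exist only in your plentiful source, and each fit gets just a small slice of it. A search retains an edge only when the evidence is sufficient, and modest effects need many observations to supply that.

An omitted coupling can score no higher than its frequency in the real-data fits. With a tenth of the records per fit, that frequency may be small, and the simulator will look more complete than it is. Using 250 rows on both sides does buy you something: a faint coupling that the simulator reproduces correctly is less likely to be flagged as missing. Over a whole network, though, the sensitivity you surrender usually counts for more. That is best established for sparse, roughly linear systems, so check it on artificial network pairs resembling yours, and pick your cutoff there.

To find omissions, draw 2,500 real records with replacement for each real-data fit, and 250 runs with replacement for each simulator fit. Rank by real minus simulated frequency, remembering that a high score is still only a lead. You may also want couplings that the simulator invents. For that question alone, draw 250 real records without replacement and subtract their edge frequencies from the simulator's bootstrap frequencies. This leaves the simulator's signal untouched, and generally gives an AUROC at least as good.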